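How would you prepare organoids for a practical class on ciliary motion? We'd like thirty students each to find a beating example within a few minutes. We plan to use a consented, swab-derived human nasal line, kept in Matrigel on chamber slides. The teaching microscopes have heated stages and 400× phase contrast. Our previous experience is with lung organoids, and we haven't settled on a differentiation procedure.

Best answer. Most people would fret about cilia slowing in a cool classroom, but your heated stages cover that. I'd think harder about carrying experience from one tissue into its relative. When the familiar material supplies a prerequisite for free, you never learn that it is one, and the same steps can fail on material that lacks it.

Lung organoids hollow out by themselves. Nasal organoids from swabs frequently don't, and solid ones can complete differentiation with almost no visible motion. Cilia face the interior in Matrigel, so they probably need that hollow. With a direct switch, your students could spend the session searching motionless spheres. Some labs see this and others don't, so rehearse with your line, with and without the following pretreatment.

Expand for about ten days after passage. Then make room for the cilia by withdrawing all growth factors and inhibitors: use Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, and replace it two days later. After four days, more organoids should be hollow, with wider lumens than before. Only then add complete PneumaCult-ALI, including its supplements, heparin and hydrocortisone, plus 10 µM DAPT. Feed every other day.

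Look along the luminal edge 6–10 days after that change. Count every organoid, since students won't land on just the best ones, and hold the class early in the roughly two weeks for which mature cultures stay stable.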